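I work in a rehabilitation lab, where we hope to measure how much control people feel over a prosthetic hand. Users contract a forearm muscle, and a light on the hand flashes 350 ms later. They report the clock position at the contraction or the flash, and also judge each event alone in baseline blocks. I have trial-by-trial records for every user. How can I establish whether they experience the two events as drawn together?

Most people would start by subtracting baseline means and calling any inward shift binding. However, occasionally reporting the wrong event shifts both means by about the error rate times the delay. For you, 4% errors would give about 14 ms each. You need the trial distributions to separate these explanations.

1. Express reports relative to the contraction. Keep those near the other event, as trimming can miss errors and erase intermittent binding.

2. From each user's baseline mean errors bA and bO and variances vA and vO, fix A ~ Normal(bA, vA) for contractions and O ~ Normal(350 + bO, vO) for flashes. Their densities, fA and fO, form the null model.

3. Fit the crucial alternative, false reporting. Contraction reports have density (1 − p)fA + p·fO. Swap the densities for flash reports, keeping the same p.

4. Fit causal inference with a free prior c, approximating likelihoods from about 100,000 simulated pairs of A and O. Calculate D = O − A − μ, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. Use the conventional s = 10 ms and T = 250 ms, and keep μ = 0 because you have one delay. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q and the raw signals otherwise. Model averaging weights integrated and raw values by q and 1 − q.

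5. Maximize each user's likelihoods and compare AIC, regarding gaps under about 2.5 as ties. The causal variants can be hard to separate, so simulate and refit every model using your delay and trial counts, checking that parameters and models are recovered.

6. Report p, the number of users each model fits best, and group results with and without those favoring false reports. Commit to that exclusion in advance.

Error rates from other populations may not apply to prosthesis users, and a winning false-report model does not establish that binding is absent.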